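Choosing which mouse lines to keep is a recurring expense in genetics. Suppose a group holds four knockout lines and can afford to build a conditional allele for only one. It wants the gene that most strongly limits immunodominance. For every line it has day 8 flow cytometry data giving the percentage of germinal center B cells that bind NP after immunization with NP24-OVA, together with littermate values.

The natural first move is to rank the lines by their increase in NP binding and fund the highest. That ranking may be mostly noise. At this loading, NP-specific cells have already displaced nearly all their OVA-specific rivals, so the best candidate can look inert and be discarded. Mixed chimeras given the same antigen would not rescue the decision.

Keep all four lines until they have been tested at lower hapten density. Use wild-type pilots to select an OVA-favoring conjugate, usually near NP3, and an NP-favoring one, near NP9. Both populations must remain readily detectable. Give each conjugate to every line and its littermates, and stain for both specificities on day 8.

Compute OVA/NP per mouse for the former and NP/OVA for the latter. Prioritize a gene whose loss raises both ratios, since boosting the same specificity throughout suggests a repertoire or antigen-specific effect. Because this assay has little track record across genes, repeat the leading result and check precursor frequencies before commissioning the allele. Deletion confined to B cells may still yield a weaker phenotype.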